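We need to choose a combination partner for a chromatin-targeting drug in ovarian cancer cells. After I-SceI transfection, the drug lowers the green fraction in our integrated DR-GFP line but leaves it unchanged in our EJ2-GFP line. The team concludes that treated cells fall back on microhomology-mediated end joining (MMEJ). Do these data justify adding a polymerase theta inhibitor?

Test drug and vehicle without I-SceI in both lines, at matching dose and duration, before choosing a partner.

The green fraction G comprises repair R and nuclease-independent background B, so approximately G = R + B. Treatment therefore gives ΔG = ΔR + ΔB. A flat readout implies spared MMEJ only if ΔB is zero. Otherwise, your drug may already inhibit the pathway you propose to target. Averaging replicates preserves ΔB.

The no-nuclease wells estimate that term. If it is negligible, keep your comparison. If it is appreciable beside R, subtraction is unreliable because additivity is only an assumption.

Instead, pretreat for two hours, transfect pre-cut, non-replicating reporters, and run cytometry at 24 hours, checking that the cell cycle is unchanged. Total fluorescence is positive count times mean intensity. Dividing the reporter's total by a transfection marker's gives F, correcting for delivery. Identically treated intact reporters correct for expression, giving percent repair = 100 × F(cut)/F(intact).

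A drop relative to vehicle weakens the combination's rationale, although plasmids cannot prove chromosomal inhibition.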